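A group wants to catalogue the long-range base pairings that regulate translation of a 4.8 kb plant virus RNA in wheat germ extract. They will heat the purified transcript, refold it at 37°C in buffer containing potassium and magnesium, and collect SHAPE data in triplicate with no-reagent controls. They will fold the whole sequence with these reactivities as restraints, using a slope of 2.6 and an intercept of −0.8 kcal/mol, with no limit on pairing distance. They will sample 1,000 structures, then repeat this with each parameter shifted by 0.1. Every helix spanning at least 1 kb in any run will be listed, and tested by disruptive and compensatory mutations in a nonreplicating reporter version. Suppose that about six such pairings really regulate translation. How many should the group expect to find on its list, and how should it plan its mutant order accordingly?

A pairing can be tested only if it reaches the list, so the yield depends on what the folding procedure can see. Triplicates and no-reagent controls should keep measurement noise modest, and unlimited pairing distance removes an obvious barrier. False candidates cost money, but disruption followed by compensatory rescue should expose them. Nothing comparable exposes a missing candidate.

There are strong reasons to expect omissions. SHAPE reports how flexible a nucleotide is without identifying its partner, leaving the energy model to choose among many possibilities across 4.8 kb. Regulatory contacts are often short and join loops or bulges in ways that form pseudoknots, which standard folding algorithms exclude. Many are also switches that form only in a minority of molecules, or when proteins or ribosomes remodel the RNA. In a naked, refolded transcript, their nucleotides may look reactive, and the restraints will then penalize the very pairings being sought.

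Does the sampling recover them? A thousand structures are drawn from the same model and cluster around its favored folds. A helix costing an extra 5 kcal/mol is disfavored several thousandfold, and a forbidden crossing is never drawn. Shifting the parameters by 0.1 may tip close contests, but it supplies no information about another state of the RNA. Agreement among runs would therefore show that the prediction is stable while saying little about its completeness.

The list should thus favor stable contacts that fit within the dominant fold. If the group spent its whole budget there, it could validate those correctly and still publish a catalogue missing most of the regulation.

A reasonable planning figure is two of the six, with one to three unsurprising and zero possible. That is a judgment from the method's limits rather than a calculated rate. The group should place a small first order for the best-supported helices and reserve more than half its mutant budget for candidates found independently, through complementarity between distant loops and bulges that is conserved in related viruses. The resulting catalogue should be described as partial.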